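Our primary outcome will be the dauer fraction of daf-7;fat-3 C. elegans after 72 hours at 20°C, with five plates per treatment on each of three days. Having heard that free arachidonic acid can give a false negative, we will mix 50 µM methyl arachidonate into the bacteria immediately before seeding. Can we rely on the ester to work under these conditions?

Yes. In this strain, at this dose and temperature and by this route, methyl arachidonate reduces dauer formation and the free acid yields no detectable rescue. We therefore predict fewer dauers, without requiring that they vanish.

For each day, we will subtract the mean dauer fraction on ester plates from that on matched vehicle plates, then report the average difference and its confidence interval. Any negative obtained with the free acid will not count against a role for arachidonate. Ester versus vehicle is fixed as the primary comparison.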